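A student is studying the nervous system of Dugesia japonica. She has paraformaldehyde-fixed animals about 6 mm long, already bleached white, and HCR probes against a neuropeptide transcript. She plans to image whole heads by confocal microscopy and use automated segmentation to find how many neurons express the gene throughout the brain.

The usual preparation is proteinase K digestion, which improves penetration but leaves individual cells scarcely brighter, so buried neurons may still escape segmentation.

**1. What should she try first?**

She should soak the bleached animals in DEEP-Clear S1 for 30 minutes at 37°C, then wash in SSCT and hybridize. In Schmidtea, this makes cells much brighter and deep labeling more even, with no extra benefit from the protease.

**2. Which later choices most affect signal?**

Wash temperature and mountant matter most. Four 30-minute probe washes at room temperature should yield around three times the signal of washes at 37°C. Their lower stringency calls for a no-probe control and a biological negative, such as tissue known to lack the transcript. She can mount in 80% glycerol, but Scale S4 eliminates HCR fluorescence.

**3. Can she assume this transfers to her animals?**

No, because the evidence is limited to small Schmidtea mediterranea. She should image S1-treated, digested and untreated heads at identical settings, plot cell intensity against depth, and verify automated counts manually in single deep planes.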